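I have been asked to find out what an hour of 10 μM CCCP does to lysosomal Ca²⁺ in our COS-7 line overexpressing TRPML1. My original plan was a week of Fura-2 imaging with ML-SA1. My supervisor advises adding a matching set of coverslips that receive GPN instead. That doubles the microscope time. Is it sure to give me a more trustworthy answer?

Yes, it will protect me from the main misreading. With this dose and duration in overexpressing cells, the ML-SA1 peak increases and the GPN response decreases. With the agonist alone, I would see a bigger peak and be tempted to report fuller lysosomes. GPN releases Ca²⁺ without using TRPML1, so it gives me a rough view of the store, and it points the other way.

What I cannot promise is an accurate figure for content. The pairing has not been set against a direct measurement of the store.

The disagreement is understandable. CCCP raises basal TRPML1 current through reactive oxygen species in overexpressing cells. Sensitized channels probably account for the taller peak, though reduced Ca²⁺ uptake by mitochondria might add to it.

Here is what I will do.

1. I will plate sister coverslips for four groups: vehicle with GPN, CCCP with GPN, vehicle with ML-SA1, and CCCP with ML-SA1.
2. I will load Fura-2 and time the pretreatment so that each treated coverslip gets one hour at 10 μM.
3. I will image in Ca²⁺-free solution containing 1 mM EGTA, keeping outside Ca²⁺ out of the signal.
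4. I will apply just one probe per coverslip. Adding them in sequence would save time, but the first would deplete the store for the second.
5. I will use submaximal ML-SA1, make sure both vehicle responses are clear and unsaturated, and run at least three experiments.
6. I will compare each response with its own vehicle control.

I also need to watch my wording. Opposite changes do not prove that TRPML1 drains the lysosomes, because a loss unrelated to the channel can give that pattern too. For that claim I would have to show that Ca²⁺ inside lysosomes falls and that the fall depends on TRPML1 activity.

I will book the extra microscope time and report the two responses side by side.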